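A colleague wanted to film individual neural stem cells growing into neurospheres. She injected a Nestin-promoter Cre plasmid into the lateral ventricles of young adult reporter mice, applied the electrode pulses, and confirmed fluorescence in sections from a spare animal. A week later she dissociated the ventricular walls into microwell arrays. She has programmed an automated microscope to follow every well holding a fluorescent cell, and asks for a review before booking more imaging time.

The microscope will probably record clusters stalling at 5-10 cells. Adult ventricular electroporation mostly labels the ependymal layer and essentially misses the sphere-forming lineage. The route probably selects the cells, so neither a GFAP promoter nor an eight-week wait should help.

She should load the arrays with cells from tamoxifen-treated GFAP-CreERT2 reporter mice, accepting that deeper astrocytes also recombine. Before booking more time, she should pilot about three animals, set a sphere size threshold in advance, score small clusters separately, and passage the fluorescent spheres to confirm self-renewal.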